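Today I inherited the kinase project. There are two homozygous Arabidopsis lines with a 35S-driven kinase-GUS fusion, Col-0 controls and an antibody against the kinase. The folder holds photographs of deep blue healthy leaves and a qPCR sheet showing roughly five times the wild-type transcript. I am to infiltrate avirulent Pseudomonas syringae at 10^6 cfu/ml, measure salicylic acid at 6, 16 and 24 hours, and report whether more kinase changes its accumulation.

Most people would cite the blue leaves and go straight to the hormone measurements, and that was my first thought. But those leaves never met bacteria. Over a day of infection, 35S output might sink, stay put or increase, so the folder could overstate or understate what I will have. Col-0 might also turn up its own kinase gene enough to close a fivefold transcript gap.

I cannot borrow an answer. Labs differ even with matching plants and strains, nobody knows why, and the evidence for a drop is narrow and subjectively scored. I will have to look for myself.

First, and most important, I will split the infiltrated leaves at 6, 16 and 24 hours between hormone and expression assays. The middle harvest covers the 14 to 20 hour window in which staining may weaken. I cannot skip 6 hours, since the onset is unknown.

Second, both lines and Col-0 get an untreated baseline and mocks at every harvest. Distant leaves will need separate assays if I say anything about them.

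Third, I will run qPCR and kinase immunoblots that detect both native and fusion products, because protein turnover could change independently of RNA. I must confirm that my references stay stable during infection. Another 35S reporter will not do.

Fourth, I will work out two ratios per time. Retention is the infected line over its mock. Overexpression is the infected line over infected Col-0.

Fifth, I will score any staining from 0 to 4 separately for midvein, secondary veins and mesophyll. Cell density and vacuole size affect colour, so comparisons stay within a tissue. Saturated blue could conceal a loss, so I will confirm with fluorometric GUS assays.

My report will say "overexpressed" only for verified tissues and times. If expression drops and salicylic acid is unchanged, there may simply have been too little kinase.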